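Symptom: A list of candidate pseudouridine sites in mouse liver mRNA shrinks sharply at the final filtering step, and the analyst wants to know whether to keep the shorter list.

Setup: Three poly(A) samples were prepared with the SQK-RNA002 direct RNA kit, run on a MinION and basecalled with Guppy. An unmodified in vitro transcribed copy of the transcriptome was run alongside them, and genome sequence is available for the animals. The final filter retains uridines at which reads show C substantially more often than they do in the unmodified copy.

The kit is RNA002, and with that chemistry the U-to-C miscall is the normal signal for pseudouridine. The filter is appropriate.

Such a filter causes trouble with RNA004 reads basecalled by Dorado. There, even a fully modified site can be read as U almost every time, so requiring mismatch discards real sites. Those data are scored on Dorado occupancy minus the false-positive rate for the same 9-mer in unmodified RNA. That procedure should not be applied to your RNA002 reads, so continue as usual.

1. Confirm that the native and unmodified libraries went through the same basecaller version and alignment settings.
2. Remove genomic variants, since a real T-to-C change gives the same appearance as a miscall. Remove ambiguously mapped reads as well.
3. Require adequate coverage in both libraries, for example 20 reads each.
4. At each reference uridine, calculate the mismatch fraction as C reads divided by the sum of C and U reads.
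5. Compare native and unmodified counts with a one-sided Fisher's exact test, and correct for the number of positions tested. Retain significant sites with a substantial excess of C in the native RNA.
6. Check that the excess recurs across the three samples, and flag sites in low-complexity sequence or beside other suspected modifications.
7. Seek independent support, such as chemical mapping in liver, before calling any site high confidence.

A large drop at this stage is expected, because RNA002 makes many errors on ordinary uridines and the control removes them. Keep the shorter list, but do not report mismatch as exact occupancy, since the response depends on the surrounding bases.

Laboratories report mixed results on how well miscalls track pseudouridine, so neither chemistry's pattern is guaranteed at every site. Check the sites that matter most by sequencing matched modified and unmodified oligonucleotides with your own kit.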